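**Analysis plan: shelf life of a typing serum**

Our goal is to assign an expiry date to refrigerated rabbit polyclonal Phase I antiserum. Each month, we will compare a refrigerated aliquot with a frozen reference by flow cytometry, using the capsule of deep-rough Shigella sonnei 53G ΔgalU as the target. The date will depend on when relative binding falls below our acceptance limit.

Target cells will be fixed before any washing. Live cells of this mutant yield small, unsteady signals even though they make capsule, which could distort the expiry date. Fixed cells give strong, specific binding.

Each batch will be agitated overnight at room temperature in 0.5% formalin in PBS, at 2 × 10^7 CFU/mL. We will then wash, stain with each aliquot at 1:5000, and add fluorescent secondary. After subtracting secondary-only background from both means, we will divide refrigerated by reference fluorescence and set the expiry date from that ratio.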